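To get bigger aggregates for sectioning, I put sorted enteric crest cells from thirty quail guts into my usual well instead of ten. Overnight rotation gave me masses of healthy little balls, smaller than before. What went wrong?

My best bet is that you overcrowded the well. Above roughly 0.5 million per ml, quail enteric cells tend to make smaller and far more numerous aggregates. As the balls mature, neurons move inward and crest cells form a poorly adhesive shell that limits growth. Crowding may start many clusters at once, which use up the single cells and then fuse poorly, though that explanation is uncertain. Count the cells after they recover from sorting and seed about 0.3 million per ml, using more wells. Diluting further is unlikely to add size.

Also consider the longer preparation. Thirty guts can mean more time in enzyme and waiting around the sort, leaving cells viable but less adhesive. If so, digest in batches of ten with your usual timing and allow 30 to 60 minutes of recovery at 37°C before rotating. Check that speed and volume were unchanged too.

To tell these apart, split your next large preparation between one well at your usual density and one at three times that, using counted cells and equal volumes. If the usual density restores the size, it was crowding, and you can spread thirty guts over three wells. If both give small balls, look to the preparation or shaker.

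For sectioning, I would try setting the size directly. Put 10,000 to 20,000 cells in 100 to 150 µl per well of a round-bottomed, ultra-low-attachment 96-well plate, spin at 100 to 200 g for three minutes and leave it stationary for 24 to 48 hours. This usually gives one aggregate per well, roughly 200 to 300 µm across. Going much larger risks a hypoxic centre. Hanging drops of 20 to 25 µl are a cheap alternative, or, if rotation is essential, extend it to 48 hours, as the aggregates keep enlarging. Slowing the shaker is unlikely to help with these cells.

Your current batch is still usable. Fix the balls, pool them in a small drop of 2% low-melting agarose and process that as one block, so each section catches several.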